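This method assigns threo and erythro configurations to acyclic 8-O-4′ dimers of resveratrol or pterostilbene bearing a hydroxy or alkoxy group at C-7′. The usual neolignan rule, that threo has a clearly larger H-7′/H-8′ coupling, fails for these compounds in DMSO-d6. Both isomers give about 6–7 Hz, so either is easily mistaken for the other. Alcohol pairs and butyl or isobutyl ether pairs have practically equal couplings. Methyl and ethyl ethers run about half a hertz higher in threo, while isopropyl ethers run slightly higher in erythro. ROE correlations can also be the same for both isomers.

One possibility is that freer rotation about the C-7′–C-8′ bond in DMSO averages the couplings. Another is that DMSO breaks an internal hydrogen bond in the alcohols, while the ethers, lacking that bond, might have similar couplings in any solvent.

Use carbon shifts instead. Record both isomers in DMSO-d6 with identical conditions and referencing, and compare only a matched pair with the same 7′ substituent. Assign threo to the isomer with both C-7′ and C-8′ further downfield, a direction that rests on literature precedent. In ethers, expect gaps of about 0.5 ppm at C-7′ and 1 ppm at C-8′, the clearer marker. The alcohols' shifts lie roughly 0.5 ppm apart at C-7′ and up to 1 ppm apart at C-8′.

HSQC and HMBC are one way to locate the two carbons. C-7′ lies upfield of C-8′ in alcohols and isopropyl ethers, but downfield in methyl, ethyl, butyl and isobutyl ethers. Avoid absolute cut-offs, since offsets between spectra can be as large as the gap between isomers. Compare with published shifts only in the same solvent.

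Then rerun both proton spectra in acetone-d6 and check that the isomer assigned threo has the larger coupling. The resveratrol-derived alcohols separate there, at about 7 Hz for threo and 6 Hz for erythro. Read the coupling from the H-8′ doublet, since H-7′ can also couple to the hydroxyl.

For ethers and pterostilbene-containing alcohols, run this inexpensive check too, without counting on a separation. For other solvents or other 8-O-4′ neolignans, test a known pair before relying on either couplings or shifts.

By default, assign the pair from its carbon shifts and cross-check in acetone-d6. If you have only one isomer, or the acetone couplings stay equal or disagree, keep the assignment tentative and seek an authentic standard or crystal structure.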